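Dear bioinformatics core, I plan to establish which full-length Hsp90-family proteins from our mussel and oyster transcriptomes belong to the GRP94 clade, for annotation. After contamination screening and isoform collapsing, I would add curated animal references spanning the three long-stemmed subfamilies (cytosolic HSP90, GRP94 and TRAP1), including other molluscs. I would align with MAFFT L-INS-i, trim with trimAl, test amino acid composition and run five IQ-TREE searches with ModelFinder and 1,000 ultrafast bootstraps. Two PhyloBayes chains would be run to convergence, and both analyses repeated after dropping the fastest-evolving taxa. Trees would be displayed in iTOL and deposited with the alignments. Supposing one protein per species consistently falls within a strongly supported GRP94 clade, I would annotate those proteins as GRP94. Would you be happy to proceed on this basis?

Picture the tree as three clusters, each at the end of a long stem. We want to know which cluster each bivalve protein joins, so let's ask what could put one in the wrong place.

Rooting is the first candidate, since there is no outgroup beyond the three subfamilies and the displayed root will be arbitrary. That would matter if we were asking which subfamily diverged first. For membership, however, we need only a supported split separating the GRP94 references and our candidates from cytosolic HSP90 and TRAP1. These subfamilies predate animals, so the true root is very unlikely to lie among animal GRP94 sequences. Placing it on any of the three stems leaves a protein nested within GRP94 exactly where it was.

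Long-branch attraction could pull a divergent sequence towards the wrong stem, and ultrafast bootstraps can be confident under a poor model. Here, though, molluscan references give our proteins close relatives to join, composition is tested, and placement must survive both inference methods and removal of the fastest taxa. Long stems also make the subfamilies easier to distinguish. Trimming may remove the signal peptide and terminal retention motif, but full-length Hsp90 proteins should still supply hundreds of alignable positions.

We might also worry that filter feeders carry algae and parasites with their own GRP94. Contamination screening addresses this, and a surviving protist sequence would be unlikely to nest among the animal references. Collapsing isoforms could hide a very recent duplicate, and a transcriptome can miss an unexpressed gene. Those possibilities would weaken a claim of one gene per genome, but we are only naming the proteins recovered.

We would be happy to go ahead as planned. If one protein per species consistently falls within the strongly supported GRP94 clade, we can annotate it as GRP94 with high confidence, and the risk of assigning the wrong subfamily is small.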